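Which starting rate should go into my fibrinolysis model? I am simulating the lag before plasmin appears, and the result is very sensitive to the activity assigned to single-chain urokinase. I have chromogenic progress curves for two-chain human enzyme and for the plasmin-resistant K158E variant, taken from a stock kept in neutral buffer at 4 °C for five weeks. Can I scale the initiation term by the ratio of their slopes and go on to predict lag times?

Remeasure first, or your predicted lag may be too short. Urokinase apparently cleaves K158E after residue 158 even in the refrigerator, producing enough active enzyme to pass for zymogen activity. Keep a new preparation in 10 mM benzamidine, remove that inhibitor by size exclusion just before every session, and assay without delay. Support for this cleavage is limited and prolonged protection is untested, so check that rates stay at their day-zero value. If fresh material is indistinguishable from the blank, run your model from zero up to your detection limit.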